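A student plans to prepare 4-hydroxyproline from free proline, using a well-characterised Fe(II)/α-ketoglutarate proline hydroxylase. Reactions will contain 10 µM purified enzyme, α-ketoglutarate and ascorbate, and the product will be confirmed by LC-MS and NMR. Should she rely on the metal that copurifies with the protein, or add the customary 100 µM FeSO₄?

A supplement leaves reactive metal in contact with the product, and reactive surroundings can change a molecule before it is identified. Thus a discharge ion source fragments small ketones in very dry gas, probably by protonating them too energetically. Among iron oxygenases, the concern is with those that make endoperoxides. Free Fe(II) probably cleaves the O–O bond, giving an isomer of the same mass, so those assays should begin without added iron.

That route requires a peroxide in the product. Hydroxyproline is a stable alcohol with no O–O bond to cleave. Withholding iron would protect nothing and might leave active sites empty. She should add 100 µM FeSO₄ from a fresh stock, incubate as usual, and isolate the product.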